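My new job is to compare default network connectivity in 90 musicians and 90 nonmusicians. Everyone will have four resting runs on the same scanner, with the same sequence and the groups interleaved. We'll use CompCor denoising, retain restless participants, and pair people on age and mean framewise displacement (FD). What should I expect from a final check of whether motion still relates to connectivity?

Scanner differences are the obvious worry, but one machine and an interleaved schedule take care of them.

I'm less sure about pairing people on the average of something that fluctuates. Averaging discards both the order of events and how unevenly they are spread. Whatever responds to those properties can still differ after perfect matching.

A musician who sways slowly could be paired with a control who lies still between jolts. So I expect a check against mean FD to look more reassuring than a check against the whole trace. Our group effect could be inflated or masked, and I can't say which.

Overall magnitude accounts for only about half the variation across motion features, so I need to measure more than mean FD. From each run I'll take magnitude, skewness, log maximum, frequency balance and the Hurst index of persistence. After averaging across runs and standardizing, I'll extract principal components, compare the groups on them, and enter about five as covariates. Then I'll test whether the features predict residual connectivity, using partial least squares with permutations, and add components until they don't.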